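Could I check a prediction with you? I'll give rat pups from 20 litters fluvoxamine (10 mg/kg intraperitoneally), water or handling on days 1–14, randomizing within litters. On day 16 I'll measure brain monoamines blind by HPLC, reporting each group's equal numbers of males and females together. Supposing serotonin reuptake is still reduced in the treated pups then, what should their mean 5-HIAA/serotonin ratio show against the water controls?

I start from where 5-HIAA comes from. Monoamine oxidase is intracellular, so released serotonin must be taken up before it is metabolized. Reducing reuptake limits that route, and the extra extracellular serotonin stimulates autoreceptors that slow synthesis and release. The transporter and this feedback both function by day 16, so 5-HIAA should fall relative to serotonin.

I might worry about a rebound, since fluvoxamine clears quickly and two days pass after the last dose. That would mainly require reuptake to have recovered, though, and you are supposing that it hasn't.

Could pooling the sexes hide the change? With equal numbers in each group, a baseline sex difference adds spread without biasing the comparison. A difference in sensitivity would give an intermediate average. Cancellation would need one sex to respond about equally strongly in the opposite direction, which seems unlikely in prepubertal pups sharing the same uptake and metabolic machinery.

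I would expect a lower mean 5-HIAA/serotonin ratio in the fluvoxamine pups than in the water controls, driven mainly by lower 5-HIAA, with tissue serotonin changing less. The size of the fall will depend on how much reuptake inhibition remains.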